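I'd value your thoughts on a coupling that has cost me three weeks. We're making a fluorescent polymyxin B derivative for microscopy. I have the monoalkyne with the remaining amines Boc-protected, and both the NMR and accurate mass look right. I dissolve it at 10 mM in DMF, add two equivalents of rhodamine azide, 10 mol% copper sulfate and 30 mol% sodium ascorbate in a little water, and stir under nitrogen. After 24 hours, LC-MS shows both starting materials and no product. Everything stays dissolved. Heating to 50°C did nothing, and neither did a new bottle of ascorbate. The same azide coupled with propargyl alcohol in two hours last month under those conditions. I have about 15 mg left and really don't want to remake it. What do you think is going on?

My best bet is that your peptide is trapping the copper. Even with the amines Boc-protected, its amides and hydroxyls may bind enough to stop a ligand-free reaction, and it outnumbers copper tenfold. Low ascorbate doesn't help. Include a ligand such as 2,2′-bipyridine or TBTA to keep copper active. Some protected peptides click without one, so check the diagnosis.

Set up four 20 µL reactions and check them by LC-MS at two hours:

1. Run propargyl alcohol under your old conditions. Failure points to the azide or copper stock, so replace those.
2. Repeat that with your peptide added. If only this one fails, the sample is inhibiting the catalyst, either directly or through a contaminant such as EDTA or thiol. If both work, your alkyne is probably just slow.
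3. Try 8 mM peptide in DMF under argon with two equivalents of azide. As a starting guess, add 0.2 equivalents each of CuI and bipyridine, premixed, then 0.4 of ascorbate. Warm to 60°C if slow.
4. Try 2 mM peptide, 3 mM azide, 2 mM copper sulfate premixed with 4 mM TBTA, and 20 mM fresh ascorbate added last. Use degassed 4:1 DMF/water, capped at room temperature.

Together these cost under 1 mg. If either ligand works, scale to 3 mg, and wash with EDTA before HPLC and Boc removal.

If both fail, repurify a little alkyne on C18 and try one equivalent each of tetrakis(acetonitrile)copper(I) hexafluorophosphate and TBTA in degassed DMF. Keep the Boc groups on, because the free amines bind copper more strongly.

I wouldn't remake anything yet. Your failed reactions still contain intact alkyne, so recover it from any you've kept.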